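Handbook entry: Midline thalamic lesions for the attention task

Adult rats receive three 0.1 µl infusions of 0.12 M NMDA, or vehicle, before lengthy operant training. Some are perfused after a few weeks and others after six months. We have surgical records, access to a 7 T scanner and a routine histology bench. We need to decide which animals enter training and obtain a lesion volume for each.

1. Scan one hour after infusion. Oedema is already distinct and at its greatest extent, while vehicle produces barely a trace. Use T2-weighted turbo-RARE with TR 2000 ms, effective TE 48 ms, 0.08 mm pixels and 0.3 mm slices.
2. Confirm needle placement and multiply the total bright area by slice spacing. Little or no signal means probable failure.
3. Validate a cutoff against histology in your first rats, including vehicle controls, because other groups have had mixed results.
4. Never record this as lesion volume. It runs about fivefold high and varies too much between rats to correct.
5. Stain 40 µm sections with mouse anti-NeuN (1:2000, 18 hours, room temperature), then biotinylated secondary, avidin-biotin peroxidase and diaminobenzidine. Cresyl violet labels glia as well, so low-power tracing loses about half the lesion. It loses more at six months, which could mimic recovery.
6. Starting randomly, outline the neuron-free zone, including gliosis, on every fourth section. Multiply the total area by 0.16 mm. For adequate precision, add sections if the Gundersen-Jensen coefficient of error exceeds 7%.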